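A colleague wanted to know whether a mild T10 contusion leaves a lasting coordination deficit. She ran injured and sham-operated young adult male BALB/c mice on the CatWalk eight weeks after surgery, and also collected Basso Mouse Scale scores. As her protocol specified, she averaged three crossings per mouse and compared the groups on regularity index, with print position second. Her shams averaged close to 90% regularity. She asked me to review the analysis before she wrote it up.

Her choice of outcomes is sound. Regularity index and print position can hide an injury when uninjured animals already score poorly on them. That happens in A/J mice, whose regularity can sit near 50% without any cord damage, and in which paw-support patterns are better candidates. Her mice are BALB/c, and her shams step regularly, so there is plenty of room to see a decline.

I would finish the analysis as she planned it.

1. Confirm that every included mouse steps on the soles of its hindpaws, since the gait measures depend on plantar prints.
2. Check that all three crossings were uninterrupted and that the paws were labeled correctly. A mislabeled paw looks like a misstep.
3. Calculate regularity index as 100 × 4 × the number of normal step sequences / total paw placements. Take print position as the distance between a hindpaw print and the preceding forepaw print on the same side.
4. Keep one average per mouse for each outcome, because repeated crossings are not independent animals.
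5. Compare injured mice with the concurrent shams using two-sided tests, and report each difference with its confidence interval.
6. Repeat the comparison with walking speed as a covariate, to see whether a change of pace explains the difference.
7. Read the result alongside the Basso scores. If gait looks unchanged while an open-field deficit persists, she should not claim full recovery.

Lower regularity in her injured group can be read in the ordinary way, as poorer coordination between the limbs. If the groups do not differ, the confidence interval will show how large a deficit she might have missed. She can keep regularity index as her primary outcome and go ahead with the report.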